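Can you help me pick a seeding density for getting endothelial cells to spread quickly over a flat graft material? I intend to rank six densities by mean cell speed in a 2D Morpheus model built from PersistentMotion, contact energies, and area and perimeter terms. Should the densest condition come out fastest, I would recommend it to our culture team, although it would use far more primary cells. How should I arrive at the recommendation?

A quick ranking would credit dense seeding with an advantage that one model setting reverses. Your 2D PersistentMotion cells accelerate with crowding when nothing forces them to remain connected, and slow down when connectivity is enforced.

Switch on ConnectivityConstraint, leave the other parameters as they are, check that an isolated cell still migrates, and simulate all six densities again. If dense seeding remains fastest, pass it to the team as your candidate. If its advantage disappears, tell them that it depended on the connectivity setting, and do not spend extra cells on that basis.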